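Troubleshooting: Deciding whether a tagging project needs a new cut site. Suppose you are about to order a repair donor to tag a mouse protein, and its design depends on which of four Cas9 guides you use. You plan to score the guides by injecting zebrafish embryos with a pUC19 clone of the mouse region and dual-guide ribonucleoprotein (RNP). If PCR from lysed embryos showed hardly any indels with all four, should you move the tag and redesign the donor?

**Assessment:** Do not redesign on that reading. Plasmid editing comes out too low in whole zebrafish lysate, even for active guides. The basis is laboratory experience, with no documented side-by-side test. Unedited plasmid outside the nuclei probably dilutes the edited copies.

**Remedy:** Repeat the assay on purified nuclei.

1. Deliver 10 pg of plasmid to the cytoplasm of one-cell embryos and 3 fmol of RNP to the yolk. Grow for 24 hours at 28°C.
2. Dechorionate and wash 20 embryos, then homogenize in 20 μl of chilled 125 mM NaCl, 5 mM MgCl2, 100 mM glycine and 20 mM HEPES pH 7.6. Centrifuge at 10,000×g for 8 minutes at 4°C.
3. Take up the pellet in 200 μl of that buffer, underlay with 200 μl of chilled 1 M sucrose in PBS, and centrifuge at 5,000×g for 8 minutes at 4°C. Do this twice.
4. Extract with proteinase K, heat-inactivate, and run backbone PCR, Sanger sequencing and TIDE.

**Decision:** Hold the order until you have this rough ranking, then design the donor around the guide that edits best in nuclei.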